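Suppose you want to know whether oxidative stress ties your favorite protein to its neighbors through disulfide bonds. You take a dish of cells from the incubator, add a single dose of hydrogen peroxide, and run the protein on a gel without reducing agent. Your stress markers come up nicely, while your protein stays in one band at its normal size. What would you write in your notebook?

Write down what the cells were fed. Standard high-glucose DMEM can conceal these bonds, perhaps because sugar supplies the NADPH used to break them. For p53, the medium can separate almost nothing from a signal rivaling that of the thiol oxidant diamide. So grow your cells in one gram of glucose per liter, trying overnight and several days, and add peroxide in that same medium. Switching to saline at treatment won't suffice. The evidence is narrow, and some proteins respond regardless, so compare high and low glucose, each with untreated controls.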